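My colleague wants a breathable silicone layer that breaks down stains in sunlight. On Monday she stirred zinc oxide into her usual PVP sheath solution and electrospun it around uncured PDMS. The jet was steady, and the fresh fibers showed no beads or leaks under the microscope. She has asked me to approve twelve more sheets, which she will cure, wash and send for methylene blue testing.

I would change the order first. With ZnO surrounding liquid silicone, flawless fresh fibers can become a nearly airtight sheet after curing and washing, even if just 1 wt% stays behind. Dye testing would miss that failure.

She should spin with plain PVP, cure at 100 °C for 24 hours, and give the mat three ethanol rinses. The oxide goes on afterward, from isopropanol (0.1–0.35 mg/mL, totaling 4–14% of mat mass), under two hours of 365 nm light at 5 mW/cm². She should verify airflow on one rinsed, dried sheet before making twelve.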